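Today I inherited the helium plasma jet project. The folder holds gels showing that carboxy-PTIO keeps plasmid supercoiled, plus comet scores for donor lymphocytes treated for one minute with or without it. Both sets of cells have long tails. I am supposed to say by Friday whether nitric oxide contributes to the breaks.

These tails record everything that broke DNA, including the preincubation. Although it protects plasmid, carboxy-PTIO can itself leave lymphocytes with roughly 60% comet damage, which plasma then fails to shift. Protection could be hidden underneath. Reports are mixed, with other cells and assays showing no harm or even benefit, so I need to test ours. I will compare scavenger, solvent and buffer with the jet off, keeping concentration, agarose, time and temperature identical. Until the scavenger-only slides match buffer, my answer on nitric oxide is "undetermined".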